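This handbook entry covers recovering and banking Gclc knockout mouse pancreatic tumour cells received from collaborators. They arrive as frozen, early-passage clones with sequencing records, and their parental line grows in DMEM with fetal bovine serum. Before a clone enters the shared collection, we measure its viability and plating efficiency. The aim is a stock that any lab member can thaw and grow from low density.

1. **Thaw into 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.** Per 50 mL, add 46 mg of glutathione freshly dissolved in water and 91 µL of 55 mM β-mercaptoethanol. Maintain both at every passage, because glutathione alone sustains a few days of growth but barely any colonies.
2. **Do not substitute vitamin E or glutathione ethyl ester.** Pancreatic cancer cells lacking GCLC die chiefly through apoptosis, which ferroptosis protection does not address. The ester may fail to restore their glutathione.
3. **Qualify the medium by colony formation.** Plate 1,000–3,000 cells per 60 mm dish and score on days 10 and 17, since short assays exaggerate rescue. Intracellular glutathione stays low even in suitable medium.
4. **Check each new line.** Evidence is limited and varies between labs, so mouse lines may differ. Follow a 96-hour withdrawal with viability and BODIPY C11 measurements. Add ferroptosis protection if lipid peroxides rise and 10 µM vitamin E rescues.
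5. **Immunoblot before freezing.** Slow growth is expected, so a vigorous culture may contain wild-type cells.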